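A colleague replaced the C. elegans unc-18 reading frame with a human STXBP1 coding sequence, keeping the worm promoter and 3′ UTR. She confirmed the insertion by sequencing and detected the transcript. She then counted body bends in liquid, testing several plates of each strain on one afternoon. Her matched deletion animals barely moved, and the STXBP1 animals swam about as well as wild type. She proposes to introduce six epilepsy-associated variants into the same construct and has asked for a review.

Her plan is sound, and she should keep the construct. The concern with retaining both native flanks arises when the reference human gene is inserted and transcribed correctly but the animals still resemble the null. That can happen with PTEN at daf-18, and it invites the false conclusion that the protein cannot substitute. The remedy there is to use GFP::T2A ahead of the cDNA and the unc-54 3′ UTR after it, with the selection cassette retained.

Here the reference animals swim like wild type while the deletion animals hardly move. The behavior itself shows that this allele supplies enough working protein for the assay. Rebuilding would cost time and discard native regulation, and an overexpression array would have no failure to explain.

She can proceed in the ordinary way.

1. She should introduce each variant into the existing layout, keeping the promoter, UTR, remaining coding sequence and marker status identical to the reference. Each finished allele should be sequenced.

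2. She should add a known inactive STXBP1 allele. It ought to resemble the deletion, which checks that the swimming depends on functional human protein.

3. Every assay day should include wild type, the matched deletion and the reference humanized strain, with animals of the same age counted over the same interval.

4. She should average the counts from each culture plate and use plates as replicates, confirming that the separation between reference and deletion remains much larger than their scatter.

5. She should compare each variant with the reference humanized strain, since those two differ only by the substitution. A rate near the deletion indicates severe loss of function, an intermediate rate indicates partial loss, and a rate near the reference means that this assay detects no defect.

No redesign is needed before she orders the six repair templates.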